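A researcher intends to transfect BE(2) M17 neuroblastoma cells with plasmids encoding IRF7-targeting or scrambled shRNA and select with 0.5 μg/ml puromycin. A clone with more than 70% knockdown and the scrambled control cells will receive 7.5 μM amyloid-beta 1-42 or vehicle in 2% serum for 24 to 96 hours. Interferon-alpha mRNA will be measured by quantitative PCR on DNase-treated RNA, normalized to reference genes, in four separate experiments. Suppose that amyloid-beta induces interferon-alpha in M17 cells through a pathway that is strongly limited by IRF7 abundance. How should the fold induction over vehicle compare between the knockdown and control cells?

IRF7 is a transcription factor that, once phosphorylated, enters the nucleus and activates the interferon-alpha genes. It is also induced by interferon, so an initial response raises IRF7 levels and amplifies itself. If its abundance strongly limits the response to amyloid-beta, removing more than 70% should weaken both the initial transcription and this feedback. The shRNA will continue to target newly made IRF7 transcripts throughout treatment.

One might wonder about relying on a single clone, since clones can differ in responsiveness through insertion site or pre-existing variation, and four experiments on the same clone do not average that out. To overturn the prediction, however, this clone would need a compensating change large enough to offset the loss of most of a limiting factor. Nothing suggests that, and the clone was chosen for knockdown rather than for its interferon response. Clonal variation could shift the size of the difference, but it is unlikely to erase or reverse it. The dependence on IRF7 is also given here, so it does not have to be inferred from the clone.

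The fold induction of interferon-alpha mRNA over vehicle should therefore be markedly smaller in the knockdown cells than in the scrambled controls. The controls should show a clear rise, while the knockdown cells should show a blunted one, possibly close to vehicle levels because the knockdown is substantial. The gap should be clearest when the control response peaks.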